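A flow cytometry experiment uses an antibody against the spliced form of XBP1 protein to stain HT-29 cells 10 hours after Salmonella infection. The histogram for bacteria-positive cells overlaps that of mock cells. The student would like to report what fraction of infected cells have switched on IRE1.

Staining requires IRE1 to cut the message and RTCB to rejoin it. Infection can diminish RTCB, yet phosphorylated IRE1 needs neither step to stimulate JNK. Hence unstained cells cannot be counted as inactive.

Starting at 1 hour, blot sorted infected cells for phospho-Ser724 IRE1, total IRE1, RTCB and phospho/total JNK. Divide their phospho/total IRE1 by that of simultaneous mocks. A repeatable increase shows activation in the population, so report staining only as XBP1 output. Published results conflict, so check whether tunicamycin can make your infected cells stain.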